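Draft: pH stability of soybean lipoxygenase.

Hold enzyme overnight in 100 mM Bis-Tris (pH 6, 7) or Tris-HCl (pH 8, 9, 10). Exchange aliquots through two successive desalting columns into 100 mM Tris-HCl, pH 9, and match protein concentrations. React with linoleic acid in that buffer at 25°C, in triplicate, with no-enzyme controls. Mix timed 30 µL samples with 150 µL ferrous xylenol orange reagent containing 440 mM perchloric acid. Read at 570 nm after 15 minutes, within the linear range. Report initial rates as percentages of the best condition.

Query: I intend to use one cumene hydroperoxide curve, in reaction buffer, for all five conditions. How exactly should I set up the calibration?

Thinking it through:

One curve works if all five conditions reach the colour reagent in the same chemical background, so I'd start with what survives from the overnight incubation. Bis-Tris can bind iron and could disturb colour development in just the pH 6 and 7 samples. However, two successive desalting steps, followed by dilution into the reaction, should leave very little. Protein lost on the columns is covered by matching concentrations afterwards.

The Tris then entering the reagent is the same everywhere, at about 3 µmol against 66 µmol of acid, so the mixture will stay strongly acidic and stop the enzyme. Cumene hydroperoxide need not give the same colour yield as linoleate hydroperoxide, but a constant factor cancels when you express rates as percentages. Substrate autoxidation is covered by your no-enzyme controls. I see no good reason for separate curves.

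Prepare fresh cumene hydroperoxide in ethanol and dilute it into 100 mM Tris-HCl, pH 9, to give 0, 5, 10, 20, 40, 60, 80 and 100 µM as a starting range. Keep the ethanol low and constant, and include the same linoleic acid and any solubiliser as in the reactions, without enzyme. Mix 30 µL of each standard with 150 µL of the same reagent batch, in triplicate, and read at 570 nm after the same 15 minutes. Subtract the zero standard and fit the linear portion against concentration in the original 30 µL, so no further correction for reagent dilution is needed.

Convert your timed samples to cumene hydroperoxide equivalents, fit the initial slopes, subtract the no-enzyme slope and divide by the highest mean rate. I'm confident that this single curve, run with each assay session, will serve for comparing the activity remaining after all five treatments, so go ahead.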